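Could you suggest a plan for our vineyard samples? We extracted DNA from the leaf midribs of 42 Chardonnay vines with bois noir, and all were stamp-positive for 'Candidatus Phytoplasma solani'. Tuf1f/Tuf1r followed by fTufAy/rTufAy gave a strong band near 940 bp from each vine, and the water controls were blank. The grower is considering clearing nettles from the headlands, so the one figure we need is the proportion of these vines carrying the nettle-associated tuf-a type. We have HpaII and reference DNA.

An ordinary HpaII digest of the products you have will answer this.

Tuf typing needs more work when stamp-positive extracts give little or no product, as can happen with nearly half of infected beet taproots. Those extracts should be rerun with fusAF1/tufBR1 and then fusAF2/tufBR1. All 42 of your vines amplified strongly, so a second primer system has nothing to recover.

1. Amplify your tuf-a and tuf-b references with the same two primer pairs that you used for the vines, including a water control. Confirm the 940 bp band on 1% agarose.
2. Set aside part of each vine product in case it needs sequencing.
3. Digest an aliquot of every sample and reference with HpaII at 37°C, using the supplier's buffer and incubation time.
4. Resolve the fragments on 8% polyacrylamide. Put a ladder, an uncut product and both digested references on every gel.
5. Score each vine as tuf-a or not tuf-a. If a lane retains uncut product or seems to combine two patterns, repeat the digest before considering a mixed infection.
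6. Sequence a representative of each pattern, a few randomly chosen products and anything still ambiguous.
7. Divide the number of vines carrying tuf-a by 42, and state that all were amplified with the standard primers.

Take a little care in naming the remainder. HpaII does not distinguish tuf-b from tuf-d, so reporting those types individually would take a separate TaiI digest at 65°C or sequencing. Both fall outside tuf-a, however, and splitting them would leave the grower's figure unchanged. You can start today with the reagents in your freezer.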